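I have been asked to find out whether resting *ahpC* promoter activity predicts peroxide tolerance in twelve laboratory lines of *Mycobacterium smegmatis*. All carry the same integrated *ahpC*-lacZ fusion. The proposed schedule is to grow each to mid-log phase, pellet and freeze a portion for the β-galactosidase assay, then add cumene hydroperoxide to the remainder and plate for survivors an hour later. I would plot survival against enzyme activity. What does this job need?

Seeing cumene hydroperoxide next to this reporter makes me stop and read the schedule again. In *M. smegmatis* treated with that oxidant, *ahpC*-lacZ activity understates the mRNA response. With a derepressed promoter, it actually drops a little as the message climbs slightly. If I wanted the size of the induction, I would use mRNA unless the enzyme both withstood the oxidant in an extract and kept pace with the transcript in cells.

But my enzyme samples will be in the freezer before the peroxide goes in. The treated cells contribute only colony counts. I don't need to know why the reporter falls short under treatment, because nothing added to the flask afterwards can affect a pellet I have already removed. This is a comparison of resting activity, which the usual assay handles well.

My working order will be as follows.

1. I will grow three independent cultures of every line to the same density, together with a promoterless control.
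2. I will collect the enzyme portions, freeze them all the same way, and plate dilutions for the starting viable counts.
3. I will add the peroxide to what remains, wait an hour, and dilute and plate again.
4. I will lyse the frozen pellets and measure β-galactosidase rates within the linear range, along with protein concentration.
5. I will divide rate by milligrams of protein assayed and subtract the promoterless value.
6. I will divide final by starting viable counts, then plot the logarithm of that surviving fraction against resting activity, showing the scatter for each line.

The horizontal axis will be labelled as promoter activity before exposure, which is exactly what I was asked about. There is no call for RNA work or an oxidant test on the extracts, so I will run the schedule as proposed.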